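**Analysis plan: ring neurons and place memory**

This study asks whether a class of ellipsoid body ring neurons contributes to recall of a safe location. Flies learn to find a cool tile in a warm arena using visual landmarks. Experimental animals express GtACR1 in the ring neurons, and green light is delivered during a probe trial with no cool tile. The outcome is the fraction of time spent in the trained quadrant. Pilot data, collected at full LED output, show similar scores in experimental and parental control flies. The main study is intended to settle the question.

The pilot used only the highest light output, which leaves its null inconclusive however precise it is. Behavioral effects of silencing need not increase with dose, and one that is present in weak light may be lost in strong light. Evidence for this comes from very few cell types and the mechanism is unsettled, so we will check it directly in this driver.

**Design.** We will cross genotype with four intensities, namely 1, 5, 20 and 100 percent of maximum. Both parental controls will be run at every intensity, interleaved with experimental flies. This takes priority over enlarging the pilot. Green light may itself change how flies see the landmarks, so controls from one intensity cannot stand in for another.

**Illumination.** Light will be restricted to the probe trial. We will record irradiance at the arena floor, along with pulse frequency, duty cycle and duration, and will vary only irradiance. Mean irradiance will be reported as peak irradiance multiplied by duty cycle.

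**Estimation.** The effect at each intensity is the mean experimental score minus the mean score of each control, with a confidence interval. Tests will receive a Holm correction. Any claim that effects differ between intensities will rest on the genotype-by-dose interaction, since significance at one intensity alone does not show a difference.

**Validity.** We will compare walking speed in all conditions. Where movement is impaired, quadrant time will not be interpreted as memory.

**Confirmation.** An effect found only at an end of the range will prompt an extension of the series. Effective intensities will be repeated in a new cohort, with recordings of neuronal activity at effective and ineffective intensities if feasible.

**Interpretation.** Every intensity will be reported. A replicated deficit limited to weak light will count as a contribution under those conditions. We will call the neurons dispensable only if effects are negligible across the range and inhibition has been confirmed.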